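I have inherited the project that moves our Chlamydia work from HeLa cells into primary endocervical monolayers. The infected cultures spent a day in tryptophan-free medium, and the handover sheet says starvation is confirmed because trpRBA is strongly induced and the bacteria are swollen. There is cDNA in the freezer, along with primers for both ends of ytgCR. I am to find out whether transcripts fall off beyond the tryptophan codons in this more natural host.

What would a flat result mean? Very little so far. Medium withdrawal can produce both signs without ytgCR polarity, perhaps because host tryptophan keeps some tRNA charged. That mechanism is unmeasured, and the evidence is limited to one L2 gene, but I could easily mistake a mild treatment for a host difference.

I need fresh cultures in replete medium, dropout medium with vehicle, and dropout medium with indolmycin to block charging. I'll start at 120 µM from 8 to 28 hours after infection, then confirm with interferon-gamma titrated for these cells.

Above all, I need evidence of polarity itself. I'll require ytgD:ytgA to fall below its already low replete value, and keep indolmycin regardless, since an operon can respond without a shift inside a gene.

With primers at 95–105% efficiency, I'll compare 2^(Ct5′ − Ct3′) across arms. Similarly spaced amplicons in groEL_1 and ompA will check specificity, using the shortest exposure that moves the positive control.

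If the frozen samples show nothing, my entry will read "no polarity detected under medium-only limitation."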